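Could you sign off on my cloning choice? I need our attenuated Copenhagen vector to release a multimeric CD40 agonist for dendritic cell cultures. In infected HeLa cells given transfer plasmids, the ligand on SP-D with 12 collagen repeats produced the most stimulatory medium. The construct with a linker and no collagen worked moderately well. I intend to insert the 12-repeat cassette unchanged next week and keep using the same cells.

Building only the screen winner is customary, but it assumes that secretion will carry over. Even an unchanged collagen-containing cassette can express poorly from the genome and lose to a collagen-free one. Make your linker construct into a virus next week too. Infect HeLa cultures with both verified, titred stocks at equal multiplicity, harvest simultaneously, and dilute each medium to the same unsaturated response. Keep whichever consistently tolerates more dilution, provided it replicates like empty vector. The evidence for such reversals is slim, so let this comparison settle your choice.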